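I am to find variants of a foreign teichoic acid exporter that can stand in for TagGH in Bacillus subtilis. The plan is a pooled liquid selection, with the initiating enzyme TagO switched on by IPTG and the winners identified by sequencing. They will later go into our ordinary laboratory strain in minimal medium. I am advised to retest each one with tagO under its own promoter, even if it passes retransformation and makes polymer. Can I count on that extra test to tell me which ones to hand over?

Yes, for the strain and medium I test, because it measures the very growth we need. It exposes failures that retransformation and a polymer assay let through. In serotype 2 pneumococcus, about two-thirds of the Cps23BJ flippase variants that rescue with zinc-induced pathway entry cannot support growth with native entry. I can't borrow that fraction for Bacillus, but blocked export is lethal here too and my entry step will be induced, so every candidate gets retested.

Deeper sequencing would only tell me more precisely who wins in IPTG. More IPTG won't settle it either. Native entry probably delivers more precursor than a weak variant can move, but medium additives or transporter expression could also matter.

So this is what I need to do.

1. Recover individual alleles from the pool, retransform them and check for polymer.
2. Build a strain with tagO untouched and a spare, xylose-inducible tagGH.
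3. Keep xylose present while putting each variant at the native tagGH locus, so that weak alleles survive construction.
4. Make two controls the same way, one with the native exporter and one with the unmutated foreign exporter.
5. Spot serial dilutions of everything on our minimal medium, with and without xylose.
6. Wherever a variant grows without xylose, delete the spare copy, since a leaky promoter could be doing the work. Then confirm growth and wall polymer again.

I mustn't trim the list by polymer yield beforehand. A flippase can give less than half the normal amount and still support impaired growth with native entry, as Cps29J does in pneumococcus.

I'll hand over the alleles that grow and make polymer with the spare copy gone. The rest go into the record as rescuing only under the selection conditions.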